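A plant biologist would naturally assume that roots experience the dose pipetted onto them. With the chitin fragment CO8 they don't, because root enzymes cut it into weaker pieces within minutes. The muted response makes the cells seem insensitive.

A virologist might equally trust refrigerated respiratory syncytial virus. Within days, however, most of its fusion protein can snap irreversibly into another shape, which antibodies specific for the original no longer recognise. Both preparations stop being what they were while nobody is touching them.

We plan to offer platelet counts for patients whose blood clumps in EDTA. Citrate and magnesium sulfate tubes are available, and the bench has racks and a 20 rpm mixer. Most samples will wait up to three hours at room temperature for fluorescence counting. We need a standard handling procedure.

Our samples also remain reactive between preparation and reading, so their starting form may dwindle. Single platelets stand where the intact fragment and original protein stood. As they clump, we risk reporting a shortage that the patient doesn't have.

With platelets, movement adds to the effect of time. Gentle rotation roughly doubles the three-hour citrate loss to about 30%, so mildly low results after mixing are probably normal. Magnesium sulfate is stable upright but loses about as much when rotated. EDTA ordinarily barely changes, but is unsuitable here. These figures aren't established for EDTA clumpers, so our procedure needs checking.

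1. Use magnesium sulfate when delay is unavoidable, and count any citrate tube immediately, multiplying by 1.1.
2. Keep tubes upright and still, inverting only at collection and before analysis.
3. Count validation samples in duplicate at baseline, 15 minutes and hourly.
4. Allow only delays whose confidence interval for the typical change lies within ±4.5%.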